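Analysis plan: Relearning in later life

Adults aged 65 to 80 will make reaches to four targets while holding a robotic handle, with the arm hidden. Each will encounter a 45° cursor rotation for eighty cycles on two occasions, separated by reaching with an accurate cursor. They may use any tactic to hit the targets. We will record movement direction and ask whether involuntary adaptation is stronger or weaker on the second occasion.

We will obtain intended aim before every reach, identically in both exposures, and define implicit adaptation as hand angle minus reported aim. Participants will always try to hit the target with the cursor. We will not intersperse trials requiring them to suspend their strategy. Incomplete suspension lets aiming into the measurement, and rapid strategy recall could then create an apparent implicit gain despite a true decline.

Each exposure will close with ten no-feedback cycles directed at the target, following equal pauses. Washout will last at least eighty accurate cycles, with one-minute breaks to detect rebound.

Because accurate feedback itself weakens subsequent adaptation, a control group will receive matched accurate practice before its first rotation. We will attribute a reduction to prior exposure only if relearning also falls below this group's learning.

Two-sided tests will cover cycles 3–7, the final ten cycles, and aftereffects. A cluster permutation test will compare entire curves. Early contrasts will be considered less certain, and any gain that accompanies increased aiming and vanishes as performance converges will require confirmation with clamped feedback.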